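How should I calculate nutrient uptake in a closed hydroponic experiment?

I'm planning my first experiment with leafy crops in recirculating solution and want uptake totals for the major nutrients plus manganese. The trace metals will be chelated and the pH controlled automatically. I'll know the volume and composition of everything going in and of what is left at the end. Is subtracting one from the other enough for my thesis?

For most nutrients, subtraction gets you within roughly 10%. For manganese, plan on analyzing the plants. Sometimes all the depleted manganese is in the crop, and sometimes less than half is. Large gaps are possible with Mn-EDTA, pH 5.8 and everything else balancing. Why systems differ hasn't been established, so you have to check yours.

At harvest, separate mature leaves, young leaves and roots, plus any stems. Get a dry weight and a manganese concentration for each, then use:

Uptake (mg) = Σ [dry mass (kg) × concentration (mg/kg)]

Don't borrow published concentrations, which vary severalfold, or skip the roots on the theory that they contain whatever the leaves lack. They may contain very little.

Next, add uptake to the amount still dissolved and divide by your measured inputs, including refills and pH adjusters. Do this for several elements. If the others come to 90 to 110% and manganese is low, state that the balance is unaccounted for.

If you can't afford tissue assays, write that manganese uptake was no greater than depletion, and don't scale it by a guessed factor.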